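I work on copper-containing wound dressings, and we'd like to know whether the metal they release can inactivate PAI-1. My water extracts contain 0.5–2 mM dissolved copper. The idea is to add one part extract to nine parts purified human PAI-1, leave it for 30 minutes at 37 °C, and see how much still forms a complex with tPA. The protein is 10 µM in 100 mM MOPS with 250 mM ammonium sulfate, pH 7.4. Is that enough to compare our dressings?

As written, every dressing could look inactive. You would deliver 50–200 µM copper into 225 mM ammonium sulfate, a stabiliser that also protects PAI-1 against copper. At 250 mM salt, half-inactivation takes more than 1000 µM. At 100 mM, it takes about 150 µM, which is within your range.

Leave the stock cold and undiluted until you are ready. For each reaction, premix 10 µL of extract with 50 µL of 20 mM MOPS, adjusted to give pH 7.4 at 37 °C after the extract is added. Then add 40 µL of protein. This keeps your copper doses while bringing the salt to 100 mM and PAI-1 to 4 µM. Account for any salt that the dressings release.

Incubate for 30 minutes, add equimolar tPA, and measure the complex on a non-reducing gel. Express the background-subtracted signal relative to an identically incubated extract of copper-free dressing.

Include CuSO₄ standards, at zero and 5–1000 µM, in both high and low salt. These midpoints are only guides, so confirm that your diluted protein responds before calling any extract inactive. Extracted copper may also behave differently from CuSO₄.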